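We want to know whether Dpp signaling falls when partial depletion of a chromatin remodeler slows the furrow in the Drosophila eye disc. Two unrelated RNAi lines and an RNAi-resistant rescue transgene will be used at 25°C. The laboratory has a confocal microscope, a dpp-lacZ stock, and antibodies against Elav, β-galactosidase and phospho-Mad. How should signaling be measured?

Off-target silencing is the familiar worry, but the second RNAi and the rescue already provide for it. The open choice is between a readout that is present while the tissue develops and one applied after fixation.

A tool that resides in living cells can alter them without making them obviously sick. Expressed probes for the lipid PI3P, for example, tie up that lipid and scatter the cell's central recycling compartment, although cargo still leaves at its normal rate. Seeing the undisturbed arrangement requires probe-free cells.

Here the resident tool would be dpp-lacZ, and the misleading reassurance would be a normal control eye. In discs partly depleted of the cell-cycle regulator APC/C, this reporter can abolish a furrow that would otherwise form and advance poorly. Its extra regulatory DNA may dilute Dpp's self-activation, though that is untested. If the remodeler knockdown is similarly sensitive, we would measure signaling in an exaggerated phenotype and assign the gene to initiation by mistake.

Therefore, fix reporter-free knockdown and control discs and stain for phospho-Mad. Define the defect in the same genotypes with Elav, taking posterior medial photoreceptors as evidence that the furrow started. If dpp transcription is also wanted, raise control and knockdown siblings with and without dpp-lacZ. Accept the reporter only if it leaves severity unchanged in a knockdown that could still get worse.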